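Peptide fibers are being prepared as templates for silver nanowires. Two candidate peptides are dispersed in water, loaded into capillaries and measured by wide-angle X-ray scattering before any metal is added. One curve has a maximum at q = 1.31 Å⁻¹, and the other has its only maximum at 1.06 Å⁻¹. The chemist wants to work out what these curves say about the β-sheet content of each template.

Scattered waves add, giving I(q) ∝ |Σ fⱼ exp(iq·rⱼ)|² for atoms with scattering factors fⱼ at positions rⱼ. This sum spans the whole lattice. Offsetting neighboring sheets changes the phases, so strands still 4.8 Å apart can give no reflection at that spacing. Absence therefore cannot establish lost β-structure.

Applying d = 2π/q gives 4.8 and 5.9 Å. The latter may be sheet stacking, even below the usual 8–12 Å, although only aligned diffraction could test that. Decide on β-structure by seeking a narrow infrared band near 1620 cm⁻¹ in matched, trifluoroacetate-free D₂O samples.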